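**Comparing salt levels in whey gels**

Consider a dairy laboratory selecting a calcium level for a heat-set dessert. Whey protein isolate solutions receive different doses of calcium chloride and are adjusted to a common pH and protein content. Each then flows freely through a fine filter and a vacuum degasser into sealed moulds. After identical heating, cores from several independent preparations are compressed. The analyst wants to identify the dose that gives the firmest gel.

Rank the doses by mean hardness. Take each core's first compression peak, average within preparations, and compare doses by analysis of variance, reporting confidence intervals.

Such rankings can misrepresent the protein network when calcium weakly gels a suspension before air removal, leaving bubbles that heat enlarges into voids. That circumstance calls for small-strain modulus measurements and cut sections. These solutions, however, flowed freely through a degasser with their calcium already present, so they had no structure to retain air. The hardness differences can be read as properties of the gel material.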